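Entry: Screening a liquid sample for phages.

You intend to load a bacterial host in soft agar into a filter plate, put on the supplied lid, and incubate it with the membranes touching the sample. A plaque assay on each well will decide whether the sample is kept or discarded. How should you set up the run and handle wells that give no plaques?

Main action: Replace the loose lid with adhesive PCR film, such as Microseal B. Rerun any lidded negative under film before discarding the sample.

Reason: The cover can decide the result. After a night at 37 °C, lambda is recovered from E. coli soft-agar wells under film, but not from those under a loose lid. Broth wells produce phage with either cover, at higher titres when sealed.

For other hosts or incubations, the benefit may differ, so check it:

1. Take off the underdrain. Give each half of the plate replicates of host in broth, host in 0.5% agar and host-free medium.
2. Film one half and loosely lid the other.
3. Incubate on a known phage at 10^6 PFU/mL.
4. Record broth losses, mix agar with phage buffer, and filter and titre each well.

Interpretation: Only titres above the host-free wells show enrichment. If sealed host-free wells lack phage, examine membrane contact, phage passage and survival. Keep using film unless the lid enriches at least as well after allowing for lost volume.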